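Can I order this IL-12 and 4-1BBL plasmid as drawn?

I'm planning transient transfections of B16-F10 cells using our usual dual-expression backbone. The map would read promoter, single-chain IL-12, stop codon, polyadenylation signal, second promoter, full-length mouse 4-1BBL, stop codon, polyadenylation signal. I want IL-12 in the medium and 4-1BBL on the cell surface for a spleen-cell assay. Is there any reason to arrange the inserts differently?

A protein's route to the membrane or the medium is set by signals in the chain being translated, so what matters here is whether your two genes share a reading frame. They don't. Each has its own promoter, stop codon and polyadenylation signal, and 4-1BBL will be made from its own transcript.

Order does matter for this pair when one frame runs from IL-12 through a T2A peptide into mouse 4-1BBL. Cultured B16-F10 cells then secrete plenty of IL-12 but show hardly any surface ligand staining, and the remedy is to lead with 4-1BBL. The blame might lie with the preceding signal peptide or with the junction, but your ligand is translated with neither. Being second on the map doesn't recreate that arrangement.

Build it in the normal way. Give each insert a Kozak sequence and start codon, retain the IL-12 signal peptide, and leave 4-1BBL with its own anchor and no added signal peptide. Order it as drawn and run your assay with its usual controls.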